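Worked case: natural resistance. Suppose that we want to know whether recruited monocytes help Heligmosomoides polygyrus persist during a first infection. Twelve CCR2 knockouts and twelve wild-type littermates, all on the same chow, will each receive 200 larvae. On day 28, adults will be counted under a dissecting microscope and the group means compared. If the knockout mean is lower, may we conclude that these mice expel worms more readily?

Begin with what an animal must do to be counted: it must outlast an injury while lacking cells that respond to injury. Under those conditions a group's mean can change because its membership changes. If the worst affected individuals disappear, a vulnerable group can even look resistant.

The injury in this case comes when larvae leave the intestinal wall. Should the knockouts with the most larvae succumb, the rest will have a low mean without having expelled anything. Entering casualties as zeros would deepen the error.

The risk is real. After 200 larvae, unvaccinated CCR2-deficient mice can die with intestinal bleeding on days 7–9, and the whole group may be lost, although vaccinated knockouts survive and clear their worms. Poor repair, escaping gut bacteria and unchecked inflammation are all untested explanations, and the rate may depend on the colony. A lower mean therefore suggests expulsion only if survival is nearly complete and similar numbers of larvae established.

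Try the challenge in a few knockouts beforehand. Set humane endpoints, follow weight, pallor, posture and faecal blood through days 6–10, and inspect casualties for bleeding. If deaths occur, compare the genotypes on days 5–6, which measures establishment but cannot measure expulsion. A late comparison might be rescued by a lower dose in both groups, after its own pilot. Present the number surviving next to each mean, and label counts from a few survivors as potentially biased.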